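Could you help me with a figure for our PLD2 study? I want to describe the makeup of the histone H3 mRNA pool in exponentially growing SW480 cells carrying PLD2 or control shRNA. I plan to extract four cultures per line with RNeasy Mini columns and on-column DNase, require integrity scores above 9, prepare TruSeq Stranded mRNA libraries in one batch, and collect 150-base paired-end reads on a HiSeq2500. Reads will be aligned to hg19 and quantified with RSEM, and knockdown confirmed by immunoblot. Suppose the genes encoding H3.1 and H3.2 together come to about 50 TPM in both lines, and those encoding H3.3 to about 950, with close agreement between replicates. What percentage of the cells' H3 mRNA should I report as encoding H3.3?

Let's follow an H3.1 message from the cell to the sequencer. It is made in abundance during S phase, when the cell must package a second genome. Like H3.2 messages, it normally ends in a stem-loop and has no poly(A) tail. The H3.3 message beside it is made throughout the cycle and is polyadenylated.

We might first worry about the harvest, because replication-dependent histone messages decay within tens of minutes once DNA synthesis stops. But we would need several half-lives of delay to remove most of them, and prompt lysis in guanidinium stops decay. At roughly 500 nucleotides, our message also binds the RNeasy column well, so it reaches the eluate intact.

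Then we start the TruSeq Stranded mRNA preparation, and it meets oligo(dT) beads. The H3.3 message binds, while our H3.1 message stays in the supernatant and is discarded. The 50 TPM we eventually see comes mainly from a small polyadenylated minority and nonspecific carryover. Every replicate suffers the same loss, so they agree closely, and integrity scores measured beforehand give no warning.

Is the loss large enough to matter? If H3.1 and H3.2 messages were recovered at about 5% of the efficiency of H3.3, our apparent 95% H3.3 would really be about half. At 1%, it would be about 16%. These figures are only illustrative, but such low recoveries are plausible, and we don't know the actual value.

So we shouldn't report 95%, and these libraries cannot give us the cellular percentage. In exponentially growing SW480 cells, H3.3 is probably a minority of H3 mRNA. For the figure, we should make rRNA-depleted, random-primed libraries from the same RNA, check that the annotation includes all the H3 genes, and sum RSEM estimates by variant. The existing values describe only poly(A)-selected RNA, and cannot show that PLD2 knockdown leaves the whole pool unchanged.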